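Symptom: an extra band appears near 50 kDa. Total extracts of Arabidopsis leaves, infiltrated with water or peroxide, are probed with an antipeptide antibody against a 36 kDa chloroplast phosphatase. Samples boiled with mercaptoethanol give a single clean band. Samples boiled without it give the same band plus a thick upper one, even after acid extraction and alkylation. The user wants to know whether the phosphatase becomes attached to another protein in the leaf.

The common response is to infer a disulfide-linked partner because reductant removes the band, but reductant can remove background too. The abundant Rubisco large subunit runs at 50–55 kDa and can give stronger nonspecific signal when unreduced, so suspect it first. Surviving alkylation does not identify a band.

Stain the membrane for total protein and overlay the antibody signal. Treat a match to Rubisco in position and shape as provisional background. Next, run the decisive control, which is phosphatase knockout extract without reductant. A band that persists is off-target. If no knockout exists, test unreduced lanes with preimmune serum, an unrelated antibody and secondary alone, or deplete Rubisco. A strong upper band with no loss of monomer also favors background, though detection can differ between forms.

Until then, report the band as possible nonspecific detection of Rubisco. The effect is documented for very few antibodies, and a true complex could run at the same position. The phosphatase may also contain an internal disulfide, so look for a slightly faster monomer that reduction abolishes.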